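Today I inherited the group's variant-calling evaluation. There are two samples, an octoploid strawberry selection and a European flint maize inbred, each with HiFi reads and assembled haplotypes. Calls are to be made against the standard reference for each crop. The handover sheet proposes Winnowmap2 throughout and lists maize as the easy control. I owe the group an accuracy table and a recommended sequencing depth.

I doubt that maize will be the easy one. It is packed with repeats, and a flint line will contain plenty of DNA absent from its reference. Those reads can sit on related repeats at mapping quality 60. Masking only decides where I score, so they will still contaminate trusted intervals. That could cost more than polyploidy costs the relatively repeat-poor strawberry.

I'll also switch the default to minimap2. The two aligners are level in humans, yet I expect Winnowmap2 to lose F1 in divergent plants. Support for that is slim, and my truth set will itself come from minimap2, so both stay in the table with that caveat.

First I'll align every haplotype to its reference using asm5, moving to asm20 if divergence is potato-like, and retain regions that are one-to-one in every haplotype. I'll check the maize truth variants against read k-mers, hoping for support above 99%.

Next comes GATK HaplotypeCaller at each sample's true ploidy. Calls need a quality by depth of at least 2, and single-base indels need 5.

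For each aligner at several depths, I'll tabulate precision P, recall R and F1 = 2PR/(P+R). SNVs and indels get their own rows, with allele detection and dosage-correct genotyping in separate columns.

Then I'll sort the errors. Good detection with bad genotypes means uncertain dosage. Dispersed single-copy indels that grow with coverage point to sequencing artifacts, while bunched false SNVs with good recall point to mismapping.

The deciding experiment is to simulate roughly 10-fold and 30-fold reads from each assembly and process them twice, once complete and once restricted to reads with over half their bases from one-to-one regions. Restored precision that no longer sinks with depth would confirm mismapping, even if some recall is lost.

In that case I'll explore a nearer reference, stricter masks or a pangenome with flint haplotypes, rescoring each because none is a proven cure. My depth recommendation waits until then.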